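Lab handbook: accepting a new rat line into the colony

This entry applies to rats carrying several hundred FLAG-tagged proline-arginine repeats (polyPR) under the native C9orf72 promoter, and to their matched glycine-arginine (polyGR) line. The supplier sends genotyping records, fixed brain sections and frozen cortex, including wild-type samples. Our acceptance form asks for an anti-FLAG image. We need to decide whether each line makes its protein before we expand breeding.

1. Never reject a polyPR line on staining alone. Long, endogenously expressed polyPR can escape both tag and repeat antibodies while polyGR stains well. Evidence is limited and comes from mice, so check rats as follows.

2. Run quantitative RT-PCR between an upstream exon junction and the tag, which avoids the repeat and the wild-type allele. Calculate 2^(−ΔΔCt) against a housekeeping gene and the polyGR line.

3. Denature frozen cortex to expose epitopes. Homogenize in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature.

4. Test the supernatant by sensitive sandwich immunoassay for each repeat, because RNA does not prove translation. Use wild type for background and the opposite line for specificity.

5. Try anti-FLAG and anti-PR beside positive controls. Both need accessible epitope, so two blanks are not independent evidence of absence.

6. Accept lysate-positive lines, recording localization as unknown unless staining exceeds wild type. If lysate is negative, examine assay sensitivity and repeat integrity before deciding.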